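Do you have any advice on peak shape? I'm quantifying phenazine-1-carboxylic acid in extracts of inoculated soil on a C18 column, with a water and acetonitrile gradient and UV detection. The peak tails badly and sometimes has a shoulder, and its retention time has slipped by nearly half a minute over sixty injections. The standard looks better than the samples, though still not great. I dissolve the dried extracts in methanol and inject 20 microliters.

I'd acidify the mobile phase and stop injecting in neat methanol. You don't mention any acid, and without it this compound is partly ionized, which gives tailing and unstable retention. In order of likelihood, I'd work through these causes:

1. The pH is uncontrolled. Add 0.1 percent formic acid to both solvents, or 0.05 to 0.1 percent TFA if tailing persists and you only use UV. Expect later elution, and recalibrate. This best explains why even the standard looks poor.
2. The injection solvent is too strong. Twenty microliters of methanol can produce a shoulder, especially on a narrow column. Inject 5 microliters as a quick test, and if the shape improves, dissolve extracts in a little methanol and dilute toward your starting mobile phase. The compound is poorly soluble in acidic water, so check recovery and keep 30 to 50 percent methanol with a smaller injection if needed.
3. Soil material is fouling the column. This fits the drift and the worse samples. Spin or filter extracts, fit or replace the guard, and wash with about 20 column volumes of acetonitrile. For dark extracts, add a solid-phase cleanup and check it with spiked soil.
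4. Something is coeluting. If only samples retain the shoulder, run an uninoculated soil extract and compare spectra across the peak. Quantifying near 365 nm is more selective than near 250 nm, and a shallower gradient should help separate it.

The quickest sequence is to wash the column, equilibrate in acidified solvent, and inject the standard and one sample at both 5 and 20 microliters. If the standard still tails at 5, check the fittings for dead volume and try a new, well end-capped C18 column.

For long runs, hold the column at 30 degrees, allow ten column volumes of re-equilibration, and inject a standard every ten samples. A tailing factor below about 1.5 is a reasonable target.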